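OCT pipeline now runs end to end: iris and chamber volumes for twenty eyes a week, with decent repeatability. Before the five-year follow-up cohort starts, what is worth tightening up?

I'd concentrate on drift, because five-year changes may be small enough for a software update or a new room to mimic them. Freeze the analysis version and settings, archive raw scans alongside contours, and plan to reprocess baseline and follow-up together, with graders masked to visit order. Scan a stable model eye monthly and after every service. If the instrument needs replacing, measure about 30 people on both before the old one goes.

Before freezing anything, check the outlines. Automatic ones can repeatably clip the iris root and pupil margin even on clear scans, underestimating iris volume while barely affecting the chamber. The size depends on your system, so hand-correct a subset, with a second reader, and compare volumes. If the gap matters, correct every slice at every visit.

Next, standardise the pupil. Fix and record room illumination, use the same fixation target and a set adaptation time of around five minutes, and scan before any drops. Save pupil diameter with every volume. Take two or three scans per visit, and write down rules for eyelid handling and rejecting scans.

If your repeatability comes from back-to-back scans, bring 20 to 30 people back on another day with a different operator. Multiplying the within-subject standard deviation by 2.77 gives the smallest change you can trust in one eye, and the same data let you check the cohort size.

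Finally, record axial length, lens vault and medications such as tamsulosin, and decide now how to handle cataract surgery and iridotomy. Surgery changes chamber volume far more than ageing does, so try to get a scan beforehand. Twenty eyes a week is about 1,000 a year, so leave room for repeats.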